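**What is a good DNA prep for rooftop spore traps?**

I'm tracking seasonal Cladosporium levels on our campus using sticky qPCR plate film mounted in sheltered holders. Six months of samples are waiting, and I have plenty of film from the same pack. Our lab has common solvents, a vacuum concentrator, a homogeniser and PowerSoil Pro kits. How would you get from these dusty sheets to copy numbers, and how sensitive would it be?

**Best answer**

Your spores are held in adhesive, and that decides the prep: the plastic, glue and spores all go into the bead tube together. You might be tempted to wash the sheets in acetone or ethanol and dry the wash in your concentrator, but even heavily loaded film can then give flat qPCR curves. Nobody has pinned down where the loss occurs. With the film in the tube, you should get about what the same spores would yield from a pipette.

Look at the brand first, because this only works if the glue holds together. Bio-Rad Microseal 'B' is fine. With anything else, try a spiked spare and look at it after beating. Clumps of shed adhesive, which carbon tape produces, are a bad sign.

Snip out 3 × 1 cm and make a loose fold with contact only at the edges. Pressing it flat would hide the spores from the beads. Drop it into the PowerSoil Pro bead tube with 800 µL of lysis buffer. Beat three times for 45 seconds at 4.5 m/s, resting 15 seconds between bursts, and put it on ice. Do that whole set again, ice it again, and follow the kit through to an elution of about 36 µL. Take a few cuttings per sheet to see how uneven the deposit is.

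You will have to establish sensitivity yourself, as there is no firm detection limit and recovery may vary with spore type. Let replicated tenfold spore dilutions dry on film overnight. Extract them along with the same doses minus film, unexposed film and reagent-only tubes. Then calculate:

- Your standard curve is Cq = m × log10(copies) + b.
- Its efficiency equals 10^(−1/m) − 1.
- Copies per extract equal 10^((Cq − b)/m) × elution volume / template volume.
- Recovery equals on-film copies over no-film copies, ideally around one.

Quote the lowest dose that amplifies dependably as your limit. Before next season, collect pilot sheets at weekly intervals to find how long they need outside.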